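A molecular modeller would naturally assume that setting each atom's baseline from the mean training energy is harmless. But where interactions vanish with distance, this makes separated atoms as stable as the molecule. Test errors look slightly better, yet an unexplored barrier may be predicted as a drop, probably because no deep binding well was learned. A convenient preset can thus warp everything fitted around it while appearing to help.

**Worked case**

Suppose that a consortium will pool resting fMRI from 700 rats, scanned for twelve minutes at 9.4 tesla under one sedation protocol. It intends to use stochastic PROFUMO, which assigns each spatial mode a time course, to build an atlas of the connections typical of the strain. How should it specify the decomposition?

The preset here is the number of modes, and a small number appears helpful because it leaves fewer edges to estimate. Just as interactions must compensate for a wrong atomic baseline, edges may compensate for missing time courses. The atlas could then include false connections and miss shared ones.

In large human cohorts, 100–150 modes give sparser and far more consistent connectivity than about 25. Broad networks persist while overlapping subcomponents are added, which probably relieves the merging of distinct signals. This is unestablished in rats, and unlike an isolated atom's energy, the right count cannot be calculated beforehand.

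The consortium should therefore fit 25, 100 and 150 modes and tally those that are neither empty nor artefactual. Classic PROFUMO may leave only about 40, and stochastic inference alone may not preserve the rest. Subject-to-group map correlations below 0.1 suggest noise, while those above 0.99 suggest reversion to the prior. If rats behave like humans, agreement between animals should rise in the larger fits. The final count should be chosen by cross-validated prediction of a trait outside the main analysis, such as age.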